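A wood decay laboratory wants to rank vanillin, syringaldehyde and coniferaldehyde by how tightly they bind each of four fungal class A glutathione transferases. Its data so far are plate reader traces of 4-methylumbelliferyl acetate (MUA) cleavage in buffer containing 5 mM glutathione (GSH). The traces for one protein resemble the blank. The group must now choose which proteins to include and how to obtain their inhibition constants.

Question 1. The natural first move is to drop the silent protein and titrate the aldehydes into the existing mixture. Why is that a poor choice?

Answer. It may throw away a good binding reporter. These enzymes can turn over MUA slowly with no GSH, and adding GSH stimulates some while pushing others below detection. MUA probably sits in a ligand site overlapping the GSH site, though only kinetics supports this. GSH could also compete with the aldehydes and distort their apparent affinities.

Question 2. How should the proteins be selected?

Answer. Assay all four at both zero and 5 mM GSH, pairing each condition with an enzyme-free blank because GSH alone releases product. Each 200 µL well contains 30 mM Tris-HCl at pH 8.0, 200 µM MUA and 2 µM protein. Nanomolar protein could miss a reaction that turns over only once in several minutes or longer. Follow emission at 460 nm, with excitation at 355 nm, once a minute for an hour. An initial slope clearly above the corresponding blank in either condition counts as activity.

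Make sure that product outnumbers enzyme molecules and that a mock purification is inactive. Titrate GSH to see whether the silent protein is truly suppressed or merely hidden by background. Finally, fit kcat and Km in both conditions using 10–800 µM MUA, as GSH can raise both.

Question 3. How is the ranking obtained?

Answer. Leave out GSH. Cross MUA concentrations (S) up to 500 µM with aldehyde concentrations (I) up to 10 mM, as solubility permits. Correct for quenching using product standards containing each aldehyde. Fit the competitive equation, v = Vmax·S/[Km(1 + I/Ki) + S], and the noncompetitive equation, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Rank by Ki from the better model, with the lowest indicating the tightest binding.

If GSH does not compete with MUA, the ranking may describe another site. Try displacing 8-anilino-1-naphthalenesulfonate instead (3 µM protein, excitation 385 nm, emission 475 nm), after confirming that GSH displaces it. Neither probe is guaranteed to work.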